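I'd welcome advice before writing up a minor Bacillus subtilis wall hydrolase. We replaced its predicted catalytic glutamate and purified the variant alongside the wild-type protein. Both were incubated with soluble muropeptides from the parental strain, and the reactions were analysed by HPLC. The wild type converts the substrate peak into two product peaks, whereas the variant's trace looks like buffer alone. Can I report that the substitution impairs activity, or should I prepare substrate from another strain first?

You can keep your substrate and make the usual interpretation. Parental material can conceal a weak hydrolase when detection depends on clearing, as in a zymogram, where cross-links probably hold cut walls together. That is when I would try autoclaved cells of a less cross-linked derivative, with and without wall polymers. Your muropeptides are already soluble, and HPLC detects cleavage directly, so there is no network to hide the cuts. The wild-type reaction also shows that the substrate is suitable.

Finish with the normal controls. Repeat the assay with independent protein preparations at equal concentrations, using one substrate batch and a buffer blank. Take a time course, integrate the product peaks and calculate rates over the linear range. Confirm the products by mass spectrometry. Then give the variant more time and more enzyme to set an upper bound on its activity, and check its folding, for example by circular dichroism.

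If its trace remains unchanged, report no detectable activity under those conditions and state your detection limit.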